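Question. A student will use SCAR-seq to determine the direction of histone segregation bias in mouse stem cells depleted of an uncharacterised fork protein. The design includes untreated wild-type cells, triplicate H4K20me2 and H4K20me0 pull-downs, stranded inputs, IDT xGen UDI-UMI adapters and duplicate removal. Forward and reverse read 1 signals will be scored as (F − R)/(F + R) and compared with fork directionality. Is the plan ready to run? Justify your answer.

Model answer. All the safeguards test whether the data are consistent, and none ties the sign to a known answer. Checks of this kind are blind to a fault that reverses every value at once, since reversal preserves agreement, opposition and symmetry alike.

Thus the triplicates would still match, old and new histones would still oppose each other, and wild type would still look balanced. The depleted cells would correlate with fork directionality in the wrong sense, but nobody knows which sense to expect. The student could pass every check and publish leading for lagging.

The chosen adapters are reported to cause just such a reversal, with read 1 representing the complement of the nascent strand. This is an unexplained statement about one product, and should not be extended to UMI adapters generally.

The plan therefore needs two changes. The score should be multiplied by −1 to give (R − F)/(R + F), unless the software already makes that correction. The student should also add a sample of known bias, such as H4K20me2 in MCM2-2A cells, using the same adapters and pipeline. Its strong leading preference should give negative scores left of initiation zones and positive scores to their right. A mirrored control means that the sign must be reversed before the depleted cells are interpreted.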